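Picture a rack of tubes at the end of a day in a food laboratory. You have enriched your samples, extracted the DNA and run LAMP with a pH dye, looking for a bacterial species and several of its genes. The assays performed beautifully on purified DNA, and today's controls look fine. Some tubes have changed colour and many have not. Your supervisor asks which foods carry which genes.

Test every primer set in the actual food before you trust its negatives. Take food free of the target, add tenfold dilutions from one to ten thousand CFU per portion, in replicate, and carry it through your whole procedure. Then get three answers: the colour, a gel of that very reaction, and qPCR or buffered LAMP on the extract.

Why bother? Because the dye measures acid. A struggling reaction can build DNA and never shift the pH far enough, and you will see that as a ladder from an unchanged tube. One primer set may struggle in extract while its neighbours do well, even if they all looked alike on clean template. Your strong control makes plenty of acid, so it gives no warning. We cannot reliably predict the size of the loss, which is why you measure it.

Where colour keeps up with the reference assay, use it alone. Where it falls behind, or you have yet to check, retest that gene's negatives in species-positive samples with the reference assay. Until then, tell your supervisor they are unconfirmed.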